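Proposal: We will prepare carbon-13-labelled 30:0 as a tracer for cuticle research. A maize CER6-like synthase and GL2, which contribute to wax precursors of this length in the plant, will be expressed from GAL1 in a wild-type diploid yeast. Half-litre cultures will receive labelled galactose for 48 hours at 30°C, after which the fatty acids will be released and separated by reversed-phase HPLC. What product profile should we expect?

Review: The target lies at the far end of a reaction series, and the evidence that it will be reached comes from a different organism. Enzymes moved into a new cell don't necessarily bring their whole product range with them. Under some growth conditions the earlier products accumulate while the last never appears, so a good total yield is no assurance of the compound wanted.

In this plan the last step is from 28 to 30 carbons, and maize pairs are known to miss it under the proposed induction. Expect roughly twice the usual very long chain fatty acids, ending at 28:0. The labelled sugar would be spent on chains that yeast already makes, and the authors might decide that they had picked the wrong genes.

The same genes can give longer chains, and not just more material, under another expression regime. I recommend placing both behind GPD on high-copy plasmids, buying labelled glucose, and growing the diploid in selective medium for 72 hours at 30°C. It isn't known whether promoter, sugar or duration makes the difference, so none should be left out. First run a small unlabelled pilot in two diploid strains, with empty-vector and single-gene controls and a 30:0 standard. It should show 30:0 only with the pair. The amount may be small, so use the measured yield to size the labelled culture.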